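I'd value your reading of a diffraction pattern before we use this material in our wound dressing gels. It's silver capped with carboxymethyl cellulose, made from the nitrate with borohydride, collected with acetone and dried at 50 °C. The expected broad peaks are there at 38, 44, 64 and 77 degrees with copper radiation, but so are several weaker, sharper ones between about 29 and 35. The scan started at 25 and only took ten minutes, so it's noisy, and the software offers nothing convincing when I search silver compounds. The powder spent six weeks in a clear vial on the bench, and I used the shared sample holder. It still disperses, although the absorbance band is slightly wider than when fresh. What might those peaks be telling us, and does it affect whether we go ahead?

Those peaks most likely come from sodium salts left by the synthesis, chiefly borates from the borohydride and perhaps nitrate or carbonate. Acetone brings them down with the particles, they crystallize to give sharp lines, and a search restricted to silver compounds would miss them. Your broad peaks are metallic silver, but I'd hold the batch for now, because salts lower the true silver dose and can alter gel pH and setting. Borate is also undesirable in unknown amounts on broken skin.

Tarnish is the next candidate after six weeks on the bench. Silver sulfide has lines near 29, 31.5 and 34.4 degrees, although I'd expect them to be broad. Silver chloride would give 32.2 with partners at 27.8 and 46.2. Residue on the shared holder is the other possibility. The slightly wider absorbance band suggests mild aggregation or surface change, but doesn't identify the peaks.

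Scan the empty holder first, then clean it and rerun the powder from 5 to 80 degrees for an hour or two, since hydrated borates such as tincalconite, Na2B4O7·5H2O, have strong lines below your starting angle. Search with sodium, boron, carbon, nitrogen, oxygen and hydrogen allowed, and silver optional. Sodium nitrate's strongest line is near 29.4.

Meanwhile, wash about 100 mg with water in a 10 kDa centrifugal filter several times, dry it and rescan. If the peaks vanish, they were soluble salts, and an alkaline first filtrate points to borate or carbonate. Drying that filtrate and scanning it gives you a much cleaner pattern to match.

If it is salts, more water/acetone washes may just precipitate them again. Dialyze the batch until the bath conductivity stays low, freeze dry, and measure silver and boron by ICP after nitric acid digestion. A TGA residue gives only an upper limit on silver, since any remaining borate survives heating. You can then go ahead with formulation, dosing by measured silver. If sulfide or chloride remains, I'd make a fresh batch, since either changes silver release. Store the powder in a tightly sealed amber vial over desiccant.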